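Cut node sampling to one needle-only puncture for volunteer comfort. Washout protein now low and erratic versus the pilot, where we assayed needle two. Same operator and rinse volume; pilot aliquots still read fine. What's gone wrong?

My best bet is that you're now assaying a first pass, whereas the pilot measured a second. Without suction, first passes tend to give lower, more erratic protein recovery, possibly because the first needle loosens tissue and frees fluid for needle two. Your stable pilot aliquots argue against an assay fault.

- Most likely, a single pass collects too little node material. Return to two passes into the same node with fresh needles, using local anesthetic for comfort if your approval allows, and assay needle two's first rinse on its own, even if it's reddish.
- Some of the tiny sample may be staying in the hub. Flush immediately, drawing the same rinse through three times into a low-binding tube.
- Less likely, the pilot's extra protein was largely blood. In that case, judge yield by your targets and lymphocyte counts rather than total protein.

The size of the pass difference is uncertain, so assay both separately in four or five volunteers for total protein, albumin and your targets, with red cell and lymphocyte counts. Include an identical needle filled with finger-prick blood and processed the same way. Targets in needle two well above both needle one and that control suggest better node sampling, while more red cells and albumin alone suggests blood. A fresh rinse of needle one will reveal retained material.

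If you must keep one puncture, make more excursions within the cortex under ultrasound, for about 10 to 20 seconds. If that falls short, add 1 to 2 mL of suction, releasing it before withdrawal. Check either against a second pass before relying on it. Halving the rinse raises concentration but won't fix variability. Either way, analyze the single-pass samples separately from the pilot.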